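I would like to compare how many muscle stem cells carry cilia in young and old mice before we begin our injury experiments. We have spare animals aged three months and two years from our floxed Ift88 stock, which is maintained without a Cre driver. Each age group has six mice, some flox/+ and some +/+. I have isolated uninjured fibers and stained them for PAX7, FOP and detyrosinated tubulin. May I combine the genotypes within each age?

A floxed Ift88 allele keeps working until Cre recombines it. In a flox/+ mouse with Pax7-CreERT2, tamoxifen removes one copy from muscle stem cells, which can reduce their ciliation and impair regeneration. Such an animal would pull a reference group downward and hide part of a difference.

Your stock has no Cre, so the flox/+ mice have two working copies, like their +/+ relatives. Combine them within each age as you proposed.

Examine about 20 fibers per mouse, preferably without knowing the animal's age. Find the PAX7-positive cells, locate the ciliary base by FOP, and call a cell ciliated only if it has a shaft marked by detyrosinated tubulin. The base stays visible even when there is no cilium. Sort cilia into absent, shorter than 1 µm and longer, then work out the percentages for each animal. Compare the six young values with the six old values, and report the difference with its confidence interval. List the genotypes in your methods, but make no adjustment for gene dosage.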